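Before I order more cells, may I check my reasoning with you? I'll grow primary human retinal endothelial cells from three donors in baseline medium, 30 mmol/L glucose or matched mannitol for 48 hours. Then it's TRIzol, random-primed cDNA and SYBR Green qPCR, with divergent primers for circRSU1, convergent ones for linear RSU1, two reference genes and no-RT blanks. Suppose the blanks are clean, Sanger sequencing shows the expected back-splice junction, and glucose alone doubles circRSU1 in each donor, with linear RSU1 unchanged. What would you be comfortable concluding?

I start with what divergent-primer PCR was built for: transcripts from a normally arranged gene, where a downstream exon joined to an upstream one implies back-splicing. It silently relies on the genome not already containing that order. A tandem duplication within RSU1 could supply the same junction, and Sanger sequencing wouldn't tell the difference. Clean no-RT blanks exclude amplification of DNA, though not of a linear transcript from a duplicated allele.

Does this material meet the assumption? I'd wonder in a rearranged tumour line, but these are primary, essentially diploid cells. All three donors would need a rare rearrangement joining the same exons, and its transcript would have to double while ordinary RSU1 stayed flat. I find that very unlikely.

The method also relies on reverse transcriptase copying faithfully, and template switching can create false junctions. However, those tend to form at short repeats and should track the abundance of their linear template. An exact junction at the expected splice sites, rising while linear RSU1 is unchanged, fits that poorly.

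So I'd be comfortable concluding that 48 hours of high glucose roughly doubles circRSU1 in these donors' retinal endothelial cells, and that neither osmolarity nor a general rise in RSU1 RNA explains it. I wouldn't yet distinguish more back-splicing from slower turnover, or claim a role in retinopathy. RNase R resistance would add direct evidence of circularity when you write it up, but your reasoning holds, and I'd order the cells.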